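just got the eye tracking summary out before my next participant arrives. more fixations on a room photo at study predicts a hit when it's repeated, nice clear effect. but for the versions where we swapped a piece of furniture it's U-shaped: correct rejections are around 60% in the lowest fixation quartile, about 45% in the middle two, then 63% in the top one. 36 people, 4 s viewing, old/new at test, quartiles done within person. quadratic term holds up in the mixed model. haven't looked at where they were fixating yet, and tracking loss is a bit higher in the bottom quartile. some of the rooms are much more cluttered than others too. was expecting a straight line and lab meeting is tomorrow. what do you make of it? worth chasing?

Yes, it's worth an afternoon. My bet is that the two ends say "new" for different reasons. With few fixations people forget the room, with a middling number they recognise it but miss the swap, and with many they catch the change. Your hit effect fits that.

For tomorrow, plot hits and swap false alarms together by quartile. The gap should be small at the bottom and widest at the top. Then refit without poorly tracked trials (say, under 75% valid samples), adding clutter and a random effect of room. If the U disappears, suspect tracking or the pictures.

Next, check whether they fixated the furniture that was later swapped, which should help mainly when the room is remembered. I'd present it as exploratory for now, since old/new can't separate the two kinds of rejection. In a follow-up, offer "similar" too. If I'm right, swaps will draw "new" at the bottom and "similar" at the top.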